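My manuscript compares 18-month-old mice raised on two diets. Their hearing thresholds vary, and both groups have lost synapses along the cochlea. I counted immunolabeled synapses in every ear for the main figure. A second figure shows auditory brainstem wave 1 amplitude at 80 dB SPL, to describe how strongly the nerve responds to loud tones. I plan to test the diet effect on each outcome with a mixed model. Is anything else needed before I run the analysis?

Your plan is fine. The choice of 80 dB SPL would cost accuracy if wave 1 were standing in for missing synapse counts in old mice, because 60 predicts those better. You have counted every ear directly, and your physiological question concerns loud sounds, so 80 is appropriate. Fit each outcome with diet and frequency as fixed effects and mouse as a random effect, then give the diet differences with confidence intervals. Let the histology support your statements about synapses, and label wave 1 as the response at that intensity.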